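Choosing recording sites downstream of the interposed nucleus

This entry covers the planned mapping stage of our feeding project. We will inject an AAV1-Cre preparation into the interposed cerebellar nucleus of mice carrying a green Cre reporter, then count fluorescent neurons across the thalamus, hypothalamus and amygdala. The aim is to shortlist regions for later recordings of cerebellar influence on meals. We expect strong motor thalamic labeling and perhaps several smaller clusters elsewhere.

A neat injection can mislead. In Ai14 mice, cerebellar nuclear injections of AAV1-eGFP-Cre tend to infect some parabrachial neurons despite looking contained. Our reporter differs, so check whether this happens here.

1. Inject a small volume dorsally, away from the peduncle. This is practical, but has no demonstrated advantage and may miss targets.
2. Include a red, Cre-independent, non-transsynaptic marker, because green parabrachial cells could simply be receiving cerebellar input.
3. Examine the whole ipsilateral parabrachial nucleus, its targets, and the vestibular and cochlear nuclei. Red parabrachial somata suggest leakage or retrograde uptake. Their absence is reassuring but cannot exclude trace infection.
4. Try removing mice with substantial direct infection first, to see which clusters persist.
5. Compare the clusters with conventional tracing, since leakage can repeat in every mouse.
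6. Above all, confirm unexpected regions that receive parabrachial input by tracing each proposed connection retrogradely, because their labeling may not be cerebellar.

Schedule recordings in established targets now, and hold the unexpected sites until they are confirmed.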